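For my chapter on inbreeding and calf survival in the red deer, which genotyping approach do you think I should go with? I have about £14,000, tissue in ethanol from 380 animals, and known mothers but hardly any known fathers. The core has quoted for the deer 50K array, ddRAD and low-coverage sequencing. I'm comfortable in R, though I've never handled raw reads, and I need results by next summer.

I'd go with the 50K array. It measures inbreeding well through runs of homozygosity, needs no known fathers, and gives you genotypes ready for PLINK and R. The sequoia package can also recover any sampled sires.

You have about £37 per animal, so check that the quote covers extraction, VAT and roughly 10% repeats. Test extractions from a dozen of your oldest samples now, and ask for SNP positions on a red deer assembly.

If the array is over budget, choose ddRAD with the core calling genotypes. Low-coverage sequencing is only worth it with a bioinformatician's help, given your deadline.

With 380 animals, power will be limited, so prioritise calves with known fates, especially those that died.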